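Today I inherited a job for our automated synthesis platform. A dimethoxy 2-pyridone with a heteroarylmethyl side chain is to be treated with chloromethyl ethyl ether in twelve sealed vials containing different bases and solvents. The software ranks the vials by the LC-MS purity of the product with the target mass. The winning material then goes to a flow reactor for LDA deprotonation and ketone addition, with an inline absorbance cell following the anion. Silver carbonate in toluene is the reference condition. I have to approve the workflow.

Both instruments could reward the wrong compound. The O- and N-protected products have identical masses, and with this chloride silver carbonate can give nothing but the N-isomer, contrary to its behaviour with ordinary halides. That vial would outrank a useful mixture rich in O-ether. The absorbance cell would then reassure me falsely, since the N-isomer can form the wine-purple anion and still give no adduct. I need to rank by the amount of O-ether.

First, I will make the lead vial silver-free, with pyridone at about 0.3 M in dry DMF, 2 equivalents of diisopropylethylamine, and then 3 equivalents of chloromethyl ethyl ether. Dispensing must be under extraction because that reagent is a volatile carcinogen. The other vials will mainly explore solvent polarity, although I expect the less polar ones to lean towards nitrogen.

After about 3 hours at room temperature, I will add water, extract into ethyl acetate and take crude NMR ratios. Something like 80% O-isomer is plausible in DMF, but the precedent is too limited for me to assume it.

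Next, I will separate the products on silica, beginning at 9:1 hexanes/ethyl acetate. Either may have a proton singlet around 5.7 ppm, so I need the attached carbon. I want about 91 ppm. A value of 71–78 ppm, with HMBC cross-peaks to both carbons beside nitrogen, identifies the unwanted isomer. Only then can I label the LC peaks.

Before using the flow reactor, I will test the O-ether in a flask with 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, followed by ketone for 5 hours. Ring systems differ, so I want isolated adduct as proof. If only N-isomer is available, I will return to the protection, perhaps at the earlier aldehyde stage, before touching residence times.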